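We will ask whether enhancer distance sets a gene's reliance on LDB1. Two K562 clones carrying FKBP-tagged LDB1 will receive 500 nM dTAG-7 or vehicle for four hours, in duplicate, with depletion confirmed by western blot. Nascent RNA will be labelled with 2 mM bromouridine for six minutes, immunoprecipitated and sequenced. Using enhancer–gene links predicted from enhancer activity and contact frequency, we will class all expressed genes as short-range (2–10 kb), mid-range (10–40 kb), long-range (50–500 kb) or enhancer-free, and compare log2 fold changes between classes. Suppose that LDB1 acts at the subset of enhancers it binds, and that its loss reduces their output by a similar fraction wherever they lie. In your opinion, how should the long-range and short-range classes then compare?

Comparing distance classes works most naturally for a general factor that serves nearly all enhancers. It relies on each class containing a similar proportion of genes exposed to the perturbation. LDB1 is selective: in K562 it is recruited largely through GATA1, TAL1 and LMO2 to erythroid enhancers. A class's average response therefore depends on how many of its genes have LDB1-bound enhancers and how much transcription those enhancers supply.

The prediction method makes equal exposure unlikely. Because contact falls with distance, an element hundreds of kilobases away generally needs high activity to earn a link, whereas a weak element at 5 kb can qualify through proximity. The long-range class should thus be enriched for strong, lineage-specific enhancers, which in K562 are the kind LDB1 tends to occupy. The short-range class should include more broadly expressed genes with incidental nearby elements.

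This imbalance need not be extreme. As a rough illustration, if every target gene halved its transcription, but targets made up 30% of the long-range class and 10% of the short-range class, mean log2 fold changes would be −0.3 and −0.1. That is a threefold difference with no effect of distance. Secondary responses are a much smaller concern, since four hours of depletion and a six-minute label favour direct transcriptional effects.

The long-range class will therefore probably fall further, mainly through a larger tail of downregulated genes, even though LDB1 loss weakens bound enhancers equally at every distance. That result would not show that distance sets reliance on LDB1. To test distance, the analysis should use LDB1 ChIP-seq or CUT&RUN to select genes with bound enhancers, then match classes for occupancy, baseline expression and the predicted contribution of those enhancers. Under the stated assumption, the gap should then largely disappear.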